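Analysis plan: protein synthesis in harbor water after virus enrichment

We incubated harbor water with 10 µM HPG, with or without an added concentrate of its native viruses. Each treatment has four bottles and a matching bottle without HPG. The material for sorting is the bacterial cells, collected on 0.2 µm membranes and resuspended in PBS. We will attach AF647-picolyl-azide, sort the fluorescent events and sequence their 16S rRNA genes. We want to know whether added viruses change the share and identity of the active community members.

The labeling time depends on the size of the target. Free virions carry so little protein that they lie near the cytometer's detection limit, which is why they warrant a six-hour click reaction under argon with very dilute dye. Here the sorted objects are bacterial cells. They hold far more new protein and usually label adequately in 30 minutes, so we will use the ordinary short reaction.

1. We will wash the cells in filtered PBS to remove free HPG, disperse clumps and reserve an unsorted portion from every bottle.
2. We will prepare our standard cell-labeling cocktail of copper sulfate, THPTA, aminoguanidine, fresh sodium ascorbate and dye. All samples, including those without HPG, will react for 30 minutes at room temperature in the dark.
3. We will wash three times, counterstain the DNA with SYBR Gold and keep the suspensions cold and dark until sorting that day.
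4. We will identify cells by DNA fluorescence and side scatter. Each treatment's HPG-free control will set its AF647 threshold and reveal any chlorophyll fluorescence in that channel. Instrument settings will stay fixed.
5. We will calculate the active share as AF647-positive cells divided by all DNA-stained cells, subtracting the corresponding share in the control.
6. We will sort equal numbers of positive cells per bottle and inspect a portion by microscopy to confirm that they carry both stains.
7. We will extract DNA and sequence 16S amplicons from sorted cells, unsorted portions, sheath fluid and extraction blanks.
8. We will compare active shares and community composition between treatments, treating the bottle as the replicate and reporting effect sizes with their uncertainty.

The added viruses are only the experimental treatment. None of these measurements requires detecting one, so their presence gives no reason to lengthen the reaction.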